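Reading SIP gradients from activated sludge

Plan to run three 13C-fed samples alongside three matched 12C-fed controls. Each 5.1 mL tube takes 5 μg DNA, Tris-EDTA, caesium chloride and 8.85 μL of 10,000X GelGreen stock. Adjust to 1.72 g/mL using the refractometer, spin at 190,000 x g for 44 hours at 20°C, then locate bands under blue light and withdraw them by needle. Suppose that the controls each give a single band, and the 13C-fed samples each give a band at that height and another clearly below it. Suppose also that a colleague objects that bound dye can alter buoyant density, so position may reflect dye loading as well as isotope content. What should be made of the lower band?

Let's follow the carbon. Organisms that grow on the substrate build 13C into new DNA, while the rest keep their light DNA. Some label leaves as carbon dioxide, and some may reach other organisms through cross-feeding. We extract the mixture and put 5 μg in each tube.

Now the DNA meets the dye. Diluting 8.85 μL into 5.1 mL gives about 17X GelGreen everywhere. Our colleague is right that binding can change buoyant density, generally lowering it as bulky organic dye displaces caesium and water. But what would it take to make a second band? Full labelling adds roughly 0.036 g/mL, so we would need a distinct pool of DNA carrying enough less dye to mimic a good part of that shift, and only in the 13C tubes. The dye cannot tell the isotopes apart, the loadings match, and it has 44 hours to exchange between molecules. We therefore expect it to move both populations similarly. The upper bands sitting at the control height confirm that dye effects are comparable between tubes.

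During the spin, each fragment settles at its own density, which also depends on base composition. Could the lower band be GC-rich DNA from organisms that grew on the feed? Those organisms would also have grown in the matched 12C incubations, and we see no lower band there. The same comparison rules against an unusual DNA form that binds less dye.

Finally, we draw the band. Partly labelled DNA may be left between the bands, and the needle may carry over a little light DNA, but neither can create a band we saw before puncturing the tube.

So we should read the lower band as 13C-enriched DNA from organisms that assimilated substrate-derived carbon. We can collect it and sequence it against the same position in the controls. We just shouldn't convert its position into an exact atom percent using a dye-free calibration.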